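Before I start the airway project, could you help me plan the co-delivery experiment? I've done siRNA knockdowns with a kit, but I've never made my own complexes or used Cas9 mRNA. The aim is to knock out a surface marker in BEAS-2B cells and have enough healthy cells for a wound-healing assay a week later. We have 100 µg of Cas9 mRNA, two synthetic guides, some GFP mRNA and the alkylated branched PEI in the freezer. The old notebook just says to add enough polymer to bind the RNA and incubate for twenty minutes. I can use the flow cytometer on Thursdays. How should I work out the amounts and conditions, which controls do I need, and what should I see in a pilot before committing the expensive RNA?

Optimize with GFP first, then run a small editing pilot. Treat the notebook's amount as a minimum: alkylated PEI can bind all the RNA yet form aggregates that probably settle onto cells, giving bright but unhealthy cultures.

1. Find the lowest polymer to RNA mass ratio that retains all the RNA on an agarose gel, trying 0.5, 1, 2.5, 5 and 10. Seed 24-well plates for 60 to 70% confluence. Test one, two, four and eight times that ratio, with 250 or 500 ng RNA per well.
2. Dilute polymer and RNA separately in 25 µL of RNase-free 20 mM HEPES, pH 7.4. Combine, wait twenty minutes, and add to 450 µL medium. Size spare complexes by light scattering if available. Refresh the medium after four to six hours.
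3. Transfect on Wednesday for Thursday flow, including untreated, polymer-only and commercial mRNA reagent controls. Look for roughly 60% GFP-positive cells or better, 85% viability and near-normal counts, favoring small particles over brightness. If low ratios are toxic or micron-sized, go higher, watching for free-polymer toxicity. Smaller particles and better viability after mixing the same ratio in pH 5.4 acetate implicate aggregation, though acidic mixing may reduce editing. If the polymer falls short, use the commercial reagent.
4. Test each guide at the best condition, premixing it 1:1 by mass with Cas9 mRNA and keeping total RNA constant. Duplicates plus Cas9-only controls need under 2 µg of Cas9 mRNA. Transfect on Thursday and stain the next Thursday, detaching gently to preserve the marker.

Scale up at about 70% marker loss with normal growth. If loss is poor, sequence the target to distinguish failed editing from lingering protein.

For wound healing, add a non-targeting guide control, match confluence and check proliferation, which also affects closure. Aliquot the mRNA at first thaw.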